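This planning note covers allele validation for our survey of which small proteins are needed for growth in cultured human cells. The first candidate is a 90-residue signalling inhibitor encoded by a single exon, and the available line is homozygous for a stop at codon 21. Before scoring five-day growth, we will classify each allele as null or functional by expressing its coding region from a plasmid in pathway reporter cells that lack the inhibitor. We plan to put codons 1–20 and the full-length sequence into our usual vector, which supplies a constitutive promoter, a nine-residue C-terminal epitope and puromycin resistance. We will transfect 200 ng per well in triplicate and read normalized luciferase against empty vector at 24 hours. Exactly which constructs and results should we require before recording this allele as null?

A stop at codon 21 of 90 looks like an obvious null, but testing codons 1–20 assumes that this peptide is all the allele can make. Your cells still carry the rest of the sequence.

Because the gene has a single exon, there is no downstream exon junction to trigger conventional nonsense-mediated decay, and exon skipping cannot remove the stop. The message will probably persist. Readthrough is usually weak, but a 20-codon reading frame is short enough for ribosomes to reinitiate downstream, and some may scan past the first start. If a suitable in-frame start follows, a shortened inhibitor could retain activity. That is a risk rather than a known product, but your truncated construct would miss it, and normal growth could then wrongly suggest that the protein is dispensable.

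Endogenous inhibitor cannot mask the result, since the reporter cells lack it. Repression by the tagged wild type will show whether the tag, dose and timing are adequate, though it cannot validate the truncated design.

Could that design mislead even if nothing starts downstream? Nothing you have stated locates the inhibitory region, so it might lie within the first twenty residues. Your vector would attach a tag almost half their length directly to them, which could change their binding, folding or location. An inactive fusion would then leave us unable to tell whether truncation or tagging had removed the activity. Seeing its band would not resolve that, and moving the tag would merely create another molecule that your line never makes.

The peptide must therefore be tested with nothing attached. I would build the whole coding region with its native leader and the real stop at codon 21, which ends the peptide well before the epitope, and run it beside matched wild type and empty vector.

Call it null only when wild type clearly inhibits and independent transfections place the mutant within a narrow, preset margin of empty vector. Check that the mutant message is expressed, so that a failed plasmid cannot pass. If it inhibits, your growth survey needs a complete deletion instead. I cannot predict which result you will get, but I am confident that the tagged fragment could not justify a null call.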